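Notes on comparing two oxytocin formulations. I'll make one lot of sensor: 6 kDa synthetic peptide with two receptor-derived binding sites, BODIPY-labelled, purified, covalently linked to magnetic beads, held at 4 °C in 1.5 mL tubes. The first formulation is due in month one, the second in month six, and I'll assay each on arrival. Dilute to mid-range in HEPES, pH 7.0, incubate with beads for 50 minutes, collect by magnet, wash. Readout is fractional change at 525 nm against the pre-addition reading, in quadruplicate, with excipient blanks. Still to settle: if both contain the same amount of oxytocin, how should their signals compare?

Let's follow one sensor peptide through the five months between assays. It sits in the cold, covalently anchored to a bead, so it cannot readily drift off and stick to the tube. It has been purified, so there should be little protease nearby, and as a short synthetic chain it has no elaborate fold to lose. Then it warms up, meets oxytocin for 50 minutes, and is washed and read, just as its neighbours were in month one.

Could its dye fade while it waits? BODIPY is robust near neutral pH, and a closed refrigerator supplies almost no light. We also divide by that day's pre-addition reading, so losing some fluorophores or beads largely cancels. The loss would have to be severe enough for background to become a substantial part of the baseline, which is unlikely.

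The more serious possibility is that our peptide keeps glowing but stops binding, through oxidation, deamidation or bead clumping. Our ratio would not correct that, and neither would the excipient blanks. To lower the response by 20%, roughly a fifth of the working sites would have to fail, or their affinity would have to fall appreciably. These changes are generally slow for an immobilised peptide in clean, neutral buffer at 4 °C, so modest drift is more plausible than a major loss, although the exact rate depends on the sequence. The oxytocin itself does not share the wait, since we assay each formulation on arrival.

We should therefore expect about the same blank-corrected fractional signal from equal amounts of oxytocin. We should keep the beads dark, uncontaminated and unfrozen, and resuspend them fully. Running a freshly prepared oxytocin standard on each date will confirm the response and let us correct any small drift before attributing a difference to the formulations.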